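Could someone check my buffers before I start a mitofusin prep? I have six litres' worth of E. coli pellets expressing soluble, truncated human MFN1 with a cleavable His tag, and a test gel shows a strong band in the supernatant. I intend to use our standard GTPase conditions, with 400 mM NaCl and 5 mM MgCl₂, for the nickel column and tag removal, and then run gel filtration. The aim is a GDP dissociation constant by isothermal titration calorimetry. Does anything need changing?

Best answer: Your buffers are suitable, so go ahead.

Those conditions do cause trouble with truncated MFN2. That protein releases GDP slowly and stays dimeric after hydrolysis, so it reaches the end of the prep carrying bacterial nucleotide. It needs magnesium-free buffers, with 1 M NaCl through the nickel column and 800 mM in dialysis. You are purifying MFN1, which releases GDP roughly ten times faster and does not need that treatment.

Work at 4 °C and pH 7.5, and keep 400 mM NaCl, 5 mM MgCl₂ and 2.5 mM β-mercaptoethanol in the first four steps.

1. Lyse the cells in 50 mM HEPES with 30 mM imidazole, 1 mM PMSF and 1 µM DNase I, and spin out the debris.
2. Load the supernatant onto Ni-NTA, wash with 20 mM HEPES and 30 mM imidazole, and elute by raising the imidazole to 300 mM.
3. Add your protease and dialyze overnight against the 20 mM HEPES buffer without imidazole.
4. Remove the protease, return the sample to Ni-NTA, and collect the cleaved protein, checking both the flow-through and a 30 mM imidazole wash.
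5. Gel-filter into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂. Leave out the usual 1 mM DTT, since this batch is for calorimetry.

Pool the monomer peak and measure its concentration. Dissolve the GDP in the same batch of column buffer and check its pH, because a mismatch produces heat of its own. A reasonable first titration has 80 µM protein in the cell and 1–2 mM GDP in the syringe. Run GDP into buffer as well, subtract that heat of dilution, and fit a single-site model. You can interpret the resulting dissociation constant in the ordinary way.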